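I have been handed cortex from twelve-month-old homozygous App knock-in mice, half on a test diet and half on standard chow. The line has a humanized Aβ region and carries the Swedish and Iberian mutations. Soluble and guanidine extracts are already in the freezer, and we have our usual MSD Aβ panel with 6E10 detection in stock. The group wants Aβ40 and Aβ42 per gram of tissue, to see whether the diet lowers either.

Do I have any reason to change kits or distrust the calibrators? I would if a substitution lay within the measured peptide, especially inside an antibody's epitope. Arctic, at residue 22 within the 4G8 site, is such a case. I would then compare detectors on pooled extracts, because the antibody with the altered site can still be the more sensitive, and I would check absolute values against mutant standards.

These mice carry only Swedish and Iberian. Swedish sits just before the start of Aβ, and Iberian lies beyond residue 42. Both change cleavage, but the Aβ40 and Aβ42 released have the ordinary human sequence, just like the calibrators. Both diet groups are homozygous, so there is no mouse Aβ to detect either.

I will use the 6E10 panel with its supplied standards. As usual, I will dilute the extracts into range, match guanidine in the standards, and run duplicates with both diets on each plate. Then I will multiply by dilution and extract volume, divide by tissue mass, and compare the groups.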